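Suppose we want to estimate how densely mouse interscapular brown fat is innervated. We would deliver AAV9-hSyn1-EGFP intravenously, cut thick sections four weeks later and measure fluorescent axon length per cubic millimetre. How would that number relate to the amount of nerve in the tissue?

An axon contributes only if it holds enough reporter to be seen. For each fibre class, therefore,

measured density = true density × fraction of length labelled.

Total fluorescence tracing sums these products, so it cannot distinguish a scarce class from a poorly labelled one. In inguinal white fat, systemic AAV9-hSyn1 can leave that fraction near zero for axons positive for tyrosine hydroxylase (TH) or CGRP, while EF1α labels both. Findings vary among labs, and the shortfall is not established in brown fat, so measure the fraction yourself.

That requires a denominator independent of the virus. Inject pilot mice as planned and co-stain sections for GFP, TH and CGRP, setting the reporter threshold from a saline-injected control. For each marker, calculate

coverage = length positive for both marker and GFP ÷ total marker-positive length.

If both classes are well covered, keep hSyn1. If not, test EF1α with capsid, reporter, dose and route unchanged. Adopt it if it supplies the missing classes, even with more background, and investigate injection, titre and capsid only if both promoters fail.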